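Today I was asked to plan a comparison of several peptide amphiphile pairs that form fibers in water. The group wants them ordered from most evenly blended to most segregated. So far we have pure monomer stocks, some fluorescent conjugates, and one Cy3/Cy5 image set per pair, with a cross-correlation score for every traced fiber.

These scores arise when a few dye-bearing molecules assemble among unlabeled ones, so I am seeing where chemically modified monomers settle. Each dye may disturb each monomer differently, though that explanation is unproven. Even 5 mol% placed well away from the β-sheet can make the scores' center and spread depend on the color assignment. Tracing more fibers won't fix that.

I therefore need both conjugates of every monomer and two preparations per pair, analyzed separately. Should flipping colors reshuffle the pairs, or move scores by roughly their separation, I'll use the images only to spot self-sorting and large blocks.

For the order itself, I'll leave the dyes out. I'll record circular dichroism at its titration plateau, since leftover micelles distort it, and see whether a composition series at constant concentration bends away from the straight line joining the pure signals. Bending beyond replicate error suggests blending. I'll also follow each monomer by mass spectrometry after diluting intact fibers 100-fold into D2O, alongside pure controls. Blended partners should exchange alike, while segregated ones stay distinct even if both slow. I'll report a qualitative order where the two agree.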